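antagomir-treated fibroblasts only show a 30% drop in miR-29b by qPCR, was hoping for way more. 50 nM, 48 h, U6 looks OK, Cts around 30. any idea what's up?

Your antagomir may be working fine, because qPCR is a poor measure of inhibition. Many inhibitors bind the miRNA without destroying it, and extraction can release it to be counted again. Inhibitor carried into the RNA can also block the RT or PCR, so even the 30% drop may be misleading. That is only half a cycle, which is close to ordinary variation at Ct 30.

The quickest useful check is to measure targets such as COL1A1, COL3A1 and SPARC in the RNA you already have, against a scrambled control. Expect modest rises, perhaps 1.3 to 2-fold. Collagen is already high in fibroblasts, so a flat result isn't conclusive. A luciferase sensor with miR-29 sites, compared with a mutated version, is the better test. If it goes up, carry on regardless of the qPCR.

If it doesn't, suspect delivery next. A dose of 50 nM is reasonable with a transfection reagent, but cholesterol-conjugated antagomirs added alone usually need around 0.5 to 1 µM or more. Try 25, 50 and 100 nM with RNAiMAX at 50 to 70% confluence, reading RNA at 48 hours and protein at 72. Include a proven siRNA to check transfection, since fluorescent oligos can look convincing while stuck in endosomes.

The other possibility is that miR-29a and miR-29c are covering for it. They share the same seed, and miR-29a is usually the most abundant in fibroblasts. If Ct 30 is your untreated miR-29b value, there may be little to inhibit, so measure all three and use a family inhibitor if miR-29a dominates. Keep confluence and serum consistent, and remember that TGF-beta lowers miR-29. A miR-29b mimic at 5 to 10 nM is a handy control to show that your targets respond at all.

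To check for assay interference, add a little antagomir to control RNA just before RT and see whether the Ct rises. If delivery stays poor, switch to electroporation or a lentiviral sponge or tough decoy.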